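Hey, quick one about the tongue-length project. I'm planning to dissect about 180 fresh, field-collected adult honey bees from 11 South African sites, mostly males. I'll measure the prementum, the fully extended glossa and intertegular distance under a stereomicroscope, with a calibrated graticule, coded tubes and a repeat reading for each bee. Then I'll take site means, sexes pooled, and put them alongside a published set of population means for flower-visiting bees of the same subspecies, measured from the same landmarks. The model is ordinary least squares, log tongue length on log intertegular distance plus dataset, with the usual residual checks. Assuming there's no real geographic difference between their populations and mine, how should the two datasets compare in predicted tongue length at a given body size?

Let's start with who is in each dataset. Male honey bees are drones, which feed in the nest and don't forage at flowers. The published flower visitors will therefore be workers, while our means mostly describe drones. Matching the subspecies and landmarks doesn't fix that.

Now we sketch tongue length against intertegular distance. Workers have tongues of roughly 5.5 to 6 mm. Drones have distinctly wider thoraxes but shorter tongues, roughly 4 mm. So we draw two clouds, with drones to the right of and below the workers. Adjusting for body size only works if a drone is built like a large worker, and it isn't. The gap is tens of percent, far larger than graticule error or the few percent we might expect between observers.

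What does pooling do to the slope? Each site mean falls between the clouds according to its sex ratio. If that ratio is similar across sites, the sex difference lands in the dataset term. If it varies a lot, sites with more drones have bigger bodies and shorter tongues, which can flatten or reverse the slope. That slope could then absorb much of the dataset difference and give a false appearance of agreement. With little overlap in body size, we are also extrapolating, and tidy residuals won't reveal the cause.

So even without any geographic difference, we should expect our dataset to predict shorter tongues at a given body size, plausibly by a quarter or more, though the fitted gap will depend on that unreliable slope. It would reflect drones versus workers. For the geographic comparison, we should calculate site means from workers only, collecting more foragers where needed, and analyse the drones separately. Worker against worker, the datasets should then agree.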